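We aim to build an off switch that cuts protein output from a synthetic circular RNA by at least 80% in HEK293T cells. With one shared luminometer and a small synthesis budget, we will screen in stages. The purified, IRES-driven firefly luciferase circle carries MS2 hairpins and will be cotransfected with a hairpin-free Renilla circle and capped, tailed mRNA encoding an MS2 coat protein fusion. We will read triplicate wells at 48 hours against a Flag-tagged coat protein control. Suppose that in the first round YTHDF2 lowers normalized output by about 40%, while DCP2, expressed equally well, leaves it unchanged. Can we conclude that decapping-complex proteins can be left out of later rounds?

The normalized signal reports how much active firefly enzyme is present at 48 hours relative to Renilla. It falls if the tethered protein destroys the circle or impedes its translation, and it stays level if the protein is absent, inactive or has nothing to act on.

Absence is excluded by the equal expression of DCP2. A general failure of tethering, or an effector arriving too late to matter, is unlikely because YTHDF2 lowers output under the same conditions. That decrease could partly reflect removal of linear contaminants, but purification limits their contribution, and the doubt would not make the DCP2 result more informative. A matching fall in both luciferases could hide an effect in the ratio, although this would be visible in the raw counts and would not be a specific switch.

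The remaining explanation is lack of substrate. DCP2 hydrolyses a 5′ cap, exposing the RNA to the exonuclease XRN1. A circle has neither a cap nor a free end, so even fully active, perfectly tethered DCP2 would be expected to do nothing.

Its partners are not all limited in this way. DDX6 and associated proteins such as LSM14A, PATL1 and 4E-T participate in translational repression and sequestration of RNA, which need not involve cap removal. Either could lower luciferase output while leaving the circle intact. Tethered DCP2 might recruit some of these proteins, but there is no evidence here that it does so in sufficient amounts or in a productive arrangement, so it cannot stand in for tethering them directly. Whether they can repress this particular IRES by 80% is unknown and will depend partly on which initiation factors it needs.

Excluding the whole group therefore carries a real risk of discarding a useful repressor, especially when the best candidate so far delivers only half the required reduction. DCP2 can be dropped, but the next round should retain one or two repressive partners, starting with DDX6.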